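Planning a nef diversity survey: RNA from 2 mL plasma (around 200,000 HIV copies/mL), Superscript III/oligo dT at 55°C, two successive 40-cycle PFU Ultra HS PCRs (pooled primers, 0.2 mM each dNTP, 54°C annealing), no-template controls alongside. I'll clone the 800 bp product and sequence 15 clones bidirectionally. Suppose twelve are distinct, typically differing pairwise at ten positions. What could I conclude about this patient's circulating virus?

Let's start with how much variation we could manufacture ourselves. Ten differences in 800 bases is 1.25%, so that is the figure an artefact has to reach. Eighty cycles sounds alarming, but the reactions plateau, and we probably get only 30 to 40 real doublings. At roughly one error per million bases per doubling, Pfu contributes about 0.03 changes per clone. Reverse transcription, at roughly one error per 10,000 to 30,000 bases, adds 0.03 to 0.08. Two clones would therefore differ artificially at about 0.1 to 0.2 positions, at least fiftyfold short of what we see.

Next, could we be repeatedly sampling a handful of templates? We start with about 400,000 genomes, and nef lies near the poly(A) tail, which suits oligo dT priming. Even if only 1% reach the PCR as usable cDNA, we are drawing fifteen clones from 4,000 founders. Primer mismatches could favour some variants, but both effects would tend to hide diversity, and twelve distinct sequences argue against a severe bottleneck.

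Then we have recombination. Template switching during reverse transcription, or incomplete strands annealing to other variants late in PCR, can produce chimeras. With this much cycling, some are plausible. They could raise the count of distinct clones, but they reshuffle existing substitutions and leave the average pairwise distance largely unchanged.

So, with clean no-template controls, we can conclude that this patient carries a genuinely diverse population of related nef sequences, with roughly 1.25% pairwise diversity, which is quite ordinary for established infection. We shouldn't treat twelve as the number of circulating variants or assume every cloned combination exists in the patient. Fifteen clones describe the common variation and would miss a variant at 5% frequency nearly half the time.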